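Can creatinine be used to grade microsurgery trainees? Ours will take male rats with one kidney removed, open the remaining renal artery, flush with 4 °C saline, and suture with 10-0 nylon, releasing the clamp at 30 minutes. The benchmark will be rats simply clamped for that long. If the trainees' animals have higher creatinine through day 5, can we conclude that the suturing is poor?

Best answer: Your test of skill includes a fluid exchange that the benchmark lacks. Swapping out the medium around energy-depleted cells can damage them however deftly it is done, and the operator then gets the blame. Your trainees will replace blood with unbuffered saline, which probably swells tubular cells, so even good suturing could earn a fail.

You can't draw that conclusion. A cold saline flush can give higher, longer-lasting creatinine than half an hour of warm clamping, from which rats recover quickly. Experience varies between labs, so have an expert compare saline with preservation solution under identical surgery, and include incision and repair without flushing. For training, use histidine-tryptophan-ketoglutarate solution at 4 °C, which is less injurious than saline, and benchmark against the expert's results with that same flush.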